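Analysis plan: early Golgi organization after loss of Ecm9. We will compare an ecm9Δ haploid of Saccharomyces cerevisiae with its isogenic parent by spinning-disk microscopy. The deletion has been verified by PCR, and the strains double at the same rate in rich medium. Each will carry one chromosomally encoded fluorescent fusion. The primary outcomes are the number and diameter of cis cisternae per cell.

Counting Anp1 or Mnn9 puncta could report lost cisternae that are still present, because both enzymes are depleted from the ecm9Δ Golgi. Tagging them may also yield no strain, despite the mutant's normal growth.

We will therefore mark a protein outside the mannosylation machinery, using Yol107w with C-terminal 3×EGFP, which both backgrounds tolerate. Its cis specificity is unconfirmed, so we will test colocalization with Anp1 in the parent. Before interpreting counts, we will compare it with Sec7 and measure total and punctate fluorescence in both strains. Any difference must reverse when ECM9 is restored.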